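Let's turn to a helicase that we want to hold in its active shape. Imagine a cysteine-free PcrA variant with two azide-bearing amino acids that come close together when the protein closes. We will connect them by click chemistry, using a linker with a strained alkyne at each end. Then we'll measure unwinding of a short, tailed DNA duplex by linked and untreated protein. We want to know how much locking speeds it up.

Ordinarily you would divide the linked rate by the untreated rate, and the weakness of that approach is that untreated protein is sometimes locked already. Geobacillus stearothermophilus PcrA with N187C and L409C is the example to remember. Its cysteines form a disulfide on their own, and it drives amplification near 65 °C until dithiothreitol exceeds roughly 50 mM. For that enzyme, you titrate the reductant beside a chemically crosslinked sample to find your baseline.

Now look at what our protein is made of. It contains no cysteines, so it cannot form a disulfide. Its two azides stay unconnected until we supply the linker. A reductant would have no bond to open, and the untreated sample really is unlocked.

We can therefore do the straightforward experiment. We split one preparation, link one portion and confirm that the reaction worked. We measure initial unwinding rates in the same buffer at the same limiting enzyme concentration. Then we divide linked by untreated and report that ratio as the activation from locking.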